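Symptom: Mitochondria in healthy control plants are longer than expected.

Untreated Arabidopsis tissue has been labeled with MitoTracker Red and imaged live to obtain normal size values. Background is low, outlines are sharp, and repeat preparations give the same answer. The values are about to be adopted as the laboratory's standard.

**Possible cause:** The label itself can increase apparent size and elongation. Repeating the preparation repeats the error.

**Action:** Set the standard using unstained plants that stably express a mitochondrial fluorescent protein, keeping cell layer and light history the same. Evidence on the error's size is scant, so check yours by comparing dyed and mock-treated reporter seedlings in the reporter channel. Until then, mark existing values as possible overestimates from stained tissue. The dye can still show a large treatment effect between samples stained alike, but use a reporter to quantify it.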